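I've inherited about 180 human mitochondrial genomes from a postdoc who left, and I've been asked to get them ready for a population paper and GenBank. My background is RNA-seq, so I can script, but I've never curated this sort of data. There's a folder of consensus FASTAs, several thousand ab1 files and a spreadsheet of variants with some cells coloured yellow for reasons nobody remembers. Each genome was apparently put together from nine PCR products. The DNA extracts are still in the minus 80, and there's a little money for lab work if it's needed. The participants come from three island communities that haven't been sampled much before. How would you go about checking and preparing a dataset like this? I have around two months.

I'd rebuild the consensuses from the traces and compare them with the postdoc's versions. The main danger with nine amplicons is a sample swap creating a mosaic genome, which can pass for a new lineage in undersampled populations.

1. In week one, make a read-only copy and a manifest linking each trace to its person, amplicon and plate. Save the yellow cells as a column, since CSV export loses colour. Check now that consent and community agreements allow public deposition, as you may need controlled access such as EGA.
2. In weeks two and three, trim at about Q20, remove primers and assemble against the rCRS (NC_012920.1), using Tracy for scripting or Geneious for viewing. Aim for both strands throughout, and never let the reference fill gaps. Inspect every disagreement with the old calls, and see whether the yellow cells coincide.
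3. In week four, run HaploGrep 3 and map missing expected variants and private variants onto the amplicons. A fragment fitting another haplogroup suggests a swap, while a rare variant recurring across unrelated haplogroups on one plate suggests an artefact. Translate the coding genes, and check the traces for every novel variant.
4. In weeks five and six, repeat suspect fragments from the extracts, plus about ten random samples to estimate the error rate. For each suspected swap, also reamplify at least one other fragment that distinguishes the two haplogroups. The odd fragment is usually the intruder, but it may be the only one from the right person, so reproducing it doesn't validate the rest. If it changes to match the freshly confirmed majority, replace it whole. If the majority changes, resequence that genome. Check the likely donor for a reciprocal swap. If problems are widespread, two overlapping long-range PCRs per person with Illumina sequencing are better value than patching, so get a quote early.
5. In the last fortnight, freeze the dataset, transfer the rCRS annotation, validate with table2asn and submit under coded IDs with release held until publication.

Remove the placeholder N at 3107 from your sequences, and exclude length variation around 310, 515 to 524 and 16189 from population analyses. Call heteroplasmy only when both strands show it, as Sanger is unreliable below roughly 15 to 20%.

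Expect identical haplotypes on islands, and check recruitment records for maternal relatives before calculating diversity. Email the postdoc about the yellow cells, too.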